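A close exponential fit to pollutant uptake by plastic is easily read as proof of a sound rate constant. Yet if the curve must start at zero, an initial burst is swallowed by making that constant too large, with little visible misfit.

Dense connections in a brain scan can deceive as well. If the analysis permits too few networks, separate signals are probably merged, and links appear where none exist. In each case a restriction chosen beforehand emerges looking like a finding.

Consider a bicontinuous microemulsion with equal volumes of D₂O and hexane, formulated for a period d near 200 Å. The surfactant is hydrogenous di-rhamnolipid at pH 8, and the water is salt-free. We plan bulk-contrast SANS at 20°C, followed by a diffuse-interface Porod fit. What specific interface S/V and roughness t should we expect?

The restriction here is a boundary with only two levels, and signal that it cannot hold will be absorbed by the parameters. Hydrated sugar heads probably make a third level, whose high-q scattering acts like the burst. The film will seem too sharp and too extensive.

Geometry predicts S/V ≈ 14φ(1−φ)/d, or about 0.018 Å⁻¹ at oil fraction φ = 0.5. For this particular surfactant, charged and unsalted, expect a higher fitted value, perhaps around 0.026 Å⁻¹ although the excess probably varies with domain size, and possibly no valid Porod region. Make that comparison with the measured peak's d, and plot q⁴exp(q²t²)I against q. Only a plateau justifies quoting S/V and t, and then as apparent. If a shoulder withstands plausible adjustments to background and t, withhold both and report the peak's period and correlation length.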